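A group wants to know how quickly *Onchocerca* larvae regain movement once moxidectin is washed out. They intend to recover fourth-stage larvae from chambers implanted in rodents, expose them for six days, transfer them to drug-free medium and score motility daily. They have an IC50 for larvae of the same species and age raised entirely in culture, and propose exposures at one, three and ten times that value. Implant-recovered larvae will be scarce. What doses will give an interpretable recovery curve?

Begin with what is counted. If N larvae are exposed and a fraction p become immotile, only Np larvae can show recovery. The recovered fraction at time t is R(t) = m(t)/(Np), where m(t) is the number of those larvae that have resumed moving. As p approaches zero, there is nothing to measure, and a well full of active larvae after washout can be mistaken for instant recovery.

Now ask what sets p. For a simple response with unit slope, p = C/(C + K), where C is the dose and K is the IC50 of the larvae in the well. Write K = gK₀, where K₀ is the cultured IC50. The proposal assumes that g is 1, which gives p of about 0.9 at the top dose. With g at 100, the same dose gives only about 0.09.

In heartworm larvae reared in mice, g for moxidectin does exceed 100. If that gap arises because culture produces frail larvae, something similar could occur in *Onchocerca*. The heartworm figure cannot supply g for another species and rearing system, however, so it has to be measured. The procedure follows from that need.

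1. Take a few implant-recovered larvae and a few cultured larvae of matching age.
2. Expose them in parallel for six days to vehicle, K₀, 10K₀, 100K₀ and about 300K₀. Match the solvent, and drop doses that precipitate.
3. Locate where immotility in the implant group crosses 50%, and centre a finer series there to estimate K.
4. Choose one washout dose near K and a higher, soluble dose that stops most larvae.
5. Score each larva immediately before washing, and calculate R(t) only for those that were immotile, keeping washed vehicle controls alongside.

If no soluble dose reaches 50%, report K as above the highest usable concentration and reconsider whether enough larvae can be paralysed for the study. The group should postpone its proposed exposures and spend the first few implant larvae on finding K.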